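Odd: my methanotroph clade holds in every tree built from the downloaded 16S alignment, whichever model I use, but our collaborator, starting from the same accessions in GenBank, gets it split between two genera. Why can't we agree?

Most likely you are analysing different alignments. Changing the model or bootstrapping tests little if every run inherits the same decisions about which bases are homologous and which columns to keep. Close genera differ at so few bases that small alignment errors can make or break a clade. A downloaded alignment may be curated by secondary structure and masked, whereas your collaborator has probably aligned the raw sequences afresh. Either could be the misleading one.

The quickest test is to swap alignments and each run your usual analysis. If the result follows the alignment, the cause is in the data or their preparation. If it follows the person, compare methods and rooting, since neighbour joining and maximum likelihood can disagree, and a root placed inside a clade makes it look split. Look at support first, though. If the split has less than about 70% standard bootstrap or 95% ultrafast support, there may be no real conflict.

If the alignment is responsible, strip the gaps and compare the sequences accession by accession. Databases trim records, GenBank versions change, and a genome accession can hold several different 16S copies. Check also for reverse-complemented or very short sequences in your collaborator's set, and confirm that you have the same outgroup and near-full-length cultured representatives of every neighbouring genus, since a mixed clade can look intact when one part's true relatives are missing. Compare tips by accession too, because methanotrophs have been renamed often, and one intact clade can carry two genus names.

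If the sequences match, realign them all, references included, with both SINA and MAFFT L-INS-i. SINA follows a curated alignment and can inherit its errors, so MAFFT is the independent check. Run each through IQ-TREE with model selection and 1,000 ultrafast bootstraps, at full length and trimmed to the shared region, with and without the poorly aligned variable regions. A clade that stays supported across alignments and lengths is defensible. If it depends on a few ambiguous columns, or on one sequence whose two halves give different BLAST hits, suspect misalignment or a chimera respectively. Check doubtful columns against the predicted rRNA helices.

Should it still come and go, 16S probably cannot settle it, which is common among methanotroph genera. Use a concatenated protein tree if genomes exist. Otherwise pmoA provides a useful second opinion, although it can be transferred between lineages.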